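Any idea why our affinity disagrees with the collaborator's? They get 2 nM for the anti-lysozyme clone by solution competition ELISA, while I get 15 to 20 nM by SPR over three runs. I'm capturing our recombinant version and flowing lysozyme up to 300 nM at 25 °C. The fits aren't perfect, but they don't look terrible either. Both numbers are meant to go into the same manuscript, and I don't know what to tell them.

My best bet is that the SPR number is skewed by lysozyme itself. It is very positively charged and sticks to carboxymethyl dextran, so injections up to 300 nM can add a weak component that raises the fitted KD. Look for binding on the raw reference channel and responses above theoretical Rmax, about 20 RU per 100 RU of IgG. Refit using only concentrations up to about 30 nM. A shift toward 2 nM supports this explanation.

For the rerun, use 0.4 to 30 nM, an Rmax near 20 RU and 50 to 100 µL/min, which also limits mass transport. If sticking persists, try a less charged CM4 or C1 chip. Raising NaCl to 300 mM helps too, but can change the true affinity.

Next, check whether the reagents match. Your recombinant may differ from their antibody (a Fab can sometimes bind more weakly than its IgG, even without avidity), and overestimating active lysozyme inflates your KD. Swap both reagents and compare the antibodies on one chip. Their ELISA could also be biased by IgG bivalency or a colder incubation, so ask about valency correction, temperature and buffer.

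If yours is a His-captured Fab and curves sag mid-injection despite a clean reference, binding may be releasing it from the chip. In that case, fit the phases separately, ending association before the sag and giving dissociation a free offset.

Tell them the SPR result is reproducible but you're checking a possible surface artifact. If the gap survives, run solution competition on the SPR with shared reagents, and report both original methods with their conditions. Severalfold differences between techniques are common and publishable.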